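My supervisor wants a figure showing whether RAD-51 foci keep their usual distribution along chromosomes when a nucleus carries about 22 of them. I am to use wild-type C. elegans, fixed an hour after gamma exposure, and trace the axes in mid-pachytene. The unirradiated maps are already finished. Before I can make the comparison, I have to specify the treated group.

The comparison depends on actually reaching 22 foci. Standard break yields suggest about 10 Gy, but that would give only around 12, because foci accumulate at roughly 0.7 per Gy, a third of the predicted rate. I will plan on (22 − 5) / 0.7, or about 24 Gy. Reports vary across labs, so I will check with my own counts from 0 to 45 Gy. For the maps, I will aim to stay within 30 Gy, since 60 Gy would itself erase the normal preference for the outer chromosome thirds.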